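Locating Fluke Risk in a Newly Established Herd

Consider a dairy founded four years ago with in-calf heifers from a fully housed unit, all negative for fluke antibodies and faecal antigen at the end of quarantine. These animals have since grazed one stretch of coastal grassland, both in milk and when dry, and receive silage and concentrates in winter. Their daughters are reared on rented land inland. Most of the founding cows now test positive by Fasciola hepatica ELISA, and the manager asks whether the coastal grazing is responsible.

The usual first approach is to read positive old cows as evidence against the land they graze, and here it is correct.

That reading becomes unsafe when cows may have been infected before reaching the adult pasture. Without treatment, a few flukes acquired in youth can apparently maintain antibodies in many cows for years. Antibody levels across ages, faecal testing and follow-up of negative animals are then needed to separate old infection from new. The founding cows, however, were reared under cover and arrived negative on both tests. They have seroconverted with access to only one pasture, so the investigation can proceed routinely.

First, check that the ELISA run was valid and classify each sample using the manufacturer's cutoff. Positive-or-negative results are sufficient for this question.

Second, report that transmission has occurred on the coastal grassland. The results place it within the past four years, although they do not identify the season.

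Third, inspect the land for snail habitat, particularly freshwater ditch edges, seepages and trampled wet ground. Fence or drain these areas where practical, or avoid them in late summer and autumn. Snails are easily missed in dry weather, so an empty search does not clear a site.

Fourth, plan treatment of the cows with the attending veterinarian. Coproantigen tests or egg counts in winter help establish how much live infection is present. Product choice and timing must respect milk withdrawal periods and the ages of fluke that the drug kills.

Fifth, test the daughters after their first grazing season, because their mothers' results provide no information about the rented land.

Finally, measure bulk milk antibodies at regular intervals and judge control by the trend. Individual antibodies often disappear within about six months of effective treatment, so an immediate fall should not be expected.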